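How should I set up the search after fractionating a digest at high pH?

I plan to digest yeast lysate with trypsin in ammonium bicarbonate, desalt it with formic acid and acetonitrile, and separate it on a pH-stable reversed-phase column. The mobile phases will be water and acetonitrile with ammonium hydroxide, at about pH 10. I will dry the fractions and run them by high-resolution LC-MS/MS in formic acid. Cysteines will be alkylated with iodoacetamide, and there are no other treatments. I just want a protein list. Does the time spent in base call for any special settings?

Best answer: An ordinary tryptic search will do.

The basic treatment that does call for extra settings is contact with a trialkylamine. At molar concentrations, triethylamine adds 26.016 Da to peptides and tripropylamine adds 40.031 Da, because trace aldehyde in the reagent condenses with them. Those adducts survive drying and acidic LC-MS. Their extent in dilute amine isn't established, so any use of such a base warrants a search for the matching shift and a control with a non-amine base.

Your bases are ammonium bicarbonate and ammonium hydroxide. Neither is a trialkylamine, so that source of aldehyde never reaches your peptides. Here is how to proceed.

1. Collect the fractions and dry them promptly. Redissolve them in 0.1% formic acid and acquire the data as planned.
2. Load the yeast reference proteome, together with common contaminants and decoy sequences.
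3. Choose trypsin specificity and allow up to two missed cleavages.
4. Set carbamidomethylation of cysteine, +57.021 Da, as a fixed modification, since you are using iodoacetamide.
5. Set methionine oxidation, +15.995 Da, and protein N-terminal acetylation, +42.011 Da, as variable modifications. If your lab normally includes asparagine deamidation for high-pH work, keep that too.
6. Use mass tolerances that suit your instrument. About 10 ppm is a common precursor setting for well-calibrated high-resolution data.
7. Assign all the fractions to one sample, and control the false discovery rate at 1% for both peptides and proteins across the combined results.
8. Remove decoys and contaminants, and check that most peptides fall in one fraction or in neighboring ones, which shows that the separation worked.

You have no reason to add the trialkylamine shifts, pretreat the base or prepare an extra control for them. Run the standard search and report the filtered protein list.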